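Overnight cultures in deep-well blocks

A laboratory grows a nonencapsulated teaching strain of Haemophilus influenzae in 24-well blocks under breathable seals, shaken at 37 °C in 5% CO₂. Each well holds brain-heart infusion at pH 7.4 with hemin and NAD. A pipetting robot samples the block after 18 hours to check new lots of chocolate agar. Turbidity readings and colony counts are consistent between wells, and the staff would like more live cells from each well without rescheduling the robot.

The setting to change is the initial pH. H. influenzae acidifies its medium, so a well that begins near neutrality spends stationary phase in acidic waste. The organism also grows well from pH 9.0, and that start can leave roughly four times as many survivors at 18 hours, probably because the added base neutralizes the acid.

Autoclave and cool the broth, titrate portions to pH 7.5, 8.5 and 9.0 with 1 M NaOH, and filter them at 0.22 µm. Since alkali degrades NAD, add it (2 µg/ml) with the hemin (10 µg/ml) only when loading the block. Inoculate all wells equally. When the robot samples, record the pH and plate dilutions:

CFU/ml = colonies × dilution factor ÷ ml plated.

Run blocks on three separate days and adopt the pH with the highest count. Turbidity cannot decide the matter, because dead cells also scatter light.

Support for pH 9.0 is narrow, so each strain, medium and schedule needs this check. Exclude ornithine-supplemented broth, in which strains with ornithine decarboxylase raise the pH and can die overnight.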